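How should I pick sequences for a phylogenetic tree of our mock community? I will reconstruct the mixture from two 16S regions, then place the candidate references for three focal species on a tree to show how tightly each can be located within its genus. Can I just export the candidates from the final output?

First reconstruct each region alone too, keeping reads, database and filters unchanged. In two-region mocks, joint reconstruction sharpens identification on average, yet roughly 40% of species end up blurrier than in their better region. Your tree could therefore understate the available resolution.

For each focal species in each run, pool its candidates across groups and compute exp(Shannon entropy) of their normalized weights. Keep the joint result for overall composition and print all three ambiguities beside each focal clade. Plot the joint candidates, adding the better region's list wherever its ambiguity is lower.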